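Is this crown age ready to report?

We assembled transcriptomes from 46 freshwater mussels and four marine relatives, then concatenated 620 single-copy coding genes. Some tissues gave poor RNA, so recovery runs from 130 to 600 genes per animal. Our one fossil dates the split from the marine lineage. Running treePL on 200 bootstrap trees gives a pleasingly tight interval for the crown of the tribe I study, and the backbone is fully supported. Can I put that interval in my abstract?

Your only fossil sits outside the tribe, so its age depends on how well those distant marine sequences were aligned. Roughly, crown age = calibration age × crown depth / calibrated node depth, with depths in substitutions per site. Processing can shift that ratio by tens of percent without disturbing the backbone, and all 200 replicates share your processing.

Align the same genes two ways, one codon-aware. Filter each to animals with at least 25%, 50% and 80% of genes, always keeping those that define the crown and calibrated nodes. For all six matrices, re-estimate branch lengths, cross-validate smoothing and date bootstraps under the same calibration.

If intervals fail to overlap, compare depth ratios, inspect the outgroups and long tips, and change one step at a time on shared taxa. Then vary the fossil age and clock model on the youngest, oldest and best-quality versions.

Your abstract should give the spread, labelled a sensitivity range, alongside the best-quality estimate. Evidence on the size of these shifts is thin, so only the reruns will tell you about mussels.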